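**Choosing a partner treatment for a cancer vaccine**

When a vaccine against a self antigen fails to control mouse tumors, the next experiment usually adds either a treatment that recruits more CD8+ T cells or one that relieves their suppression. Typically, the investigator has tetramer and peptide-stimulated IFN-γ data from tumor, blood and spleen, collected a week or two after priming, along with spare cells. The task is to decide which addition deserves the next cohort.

The choice depends on measuring abundance and quality separately. Taking tetramer binders as the total and IFN-γ producers as their working share can suggest a small, healthy infiltrate, which favors recruitment. Yet a larger, impaired infiltrate can give the same picture. Cells with sparse or low-affinity receptors may fail to stain while still responding weakly to abundant peptide.

First subtract background, retaining CD3-low and CD8-low cells, and calculate tetramer percentage divided by IFN-γ percentage. If tumor falls below one while blood is near one, distrust the tetramer estimate of scarcity. This pattern is not established across models, so verify it locally, remembering that both assays miss cells.

Next, measure responses to tenfold peptide dilutions, each divided by its sample's top-dose response on a confirmed plateau. Compare IFN-γ intensity, TNF-α coproduction and CD107a exposure among producers, using similarly processed spleen as a reference. Reduced peptide sensitivity and weak output in tumor favor testing relief of suppression. Preserved quality with low counts in both assays favors recruitment.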